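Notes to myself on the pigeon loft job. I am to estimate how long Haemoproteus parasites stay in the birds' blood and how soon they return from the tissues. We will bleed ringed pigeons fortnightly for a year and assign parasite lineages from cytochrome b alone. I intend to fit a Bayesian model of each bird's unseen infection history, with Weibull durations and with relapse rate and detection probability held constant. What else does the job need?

My records will arise from two processes: parasites entering and leaving the blood, and PCR sometimes missing them. A gap between positives could reflect either.

For Plasmodium vivax, simulated cohorts typed at one locus yield underestimates of blood-stage duration and time to relapse under this sort of model. I can't assume that for pigeons, but the same behaviour would make me describe infections as briefer and relapses as more frequent than they are.

So I'll simulate a few lofts with our bleeding dates, detection probability and fitted shape, at my estimated duration and at roughly threefold that. I'll refit with identical priors and compare both times with the truth. Good recovery in both settings means normal reporting, and big misses either way mean poor identification with no bound. Short answers make mine probable lower bounds. To go further, I'd first try several loci with a relatedness model.

My supervisor may ask, "Would more loci definitely sort it out?"

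No, that remedy is unproven and would have to pass the same test. I'll run the single-locus simulations before ordering any primers.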